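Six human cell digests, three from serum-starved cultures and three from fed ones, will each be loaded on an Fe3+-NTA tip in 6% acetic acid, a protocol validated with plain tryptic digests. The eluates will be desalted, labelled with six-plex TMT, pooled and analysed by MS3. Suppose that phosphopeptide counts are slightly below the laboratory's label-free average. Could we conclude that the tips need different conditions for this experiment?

A tagged experiment is borrowing a method proved without tags, and an attachment can alter its carrier's interactions. In yeast, a detection tag reportedly turns a mutant protein that relieves cell-division defects into one that worsens them, for unknown reasons. Likewise, phosphopeptides already bearing TMT tend to slip through Fe3+-NTA in 6% acetic acid, and are better loaded in 0.5%.

But a label must be present during a step to affect it. These peptides meet the iron before they meet TMT, so the tips receive just the kind of material on which they were validated. The count gives no reason to think that labelling has spoiled capture. Keep loading in 6% acetic acid, and use the established recovery estimates for that step.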